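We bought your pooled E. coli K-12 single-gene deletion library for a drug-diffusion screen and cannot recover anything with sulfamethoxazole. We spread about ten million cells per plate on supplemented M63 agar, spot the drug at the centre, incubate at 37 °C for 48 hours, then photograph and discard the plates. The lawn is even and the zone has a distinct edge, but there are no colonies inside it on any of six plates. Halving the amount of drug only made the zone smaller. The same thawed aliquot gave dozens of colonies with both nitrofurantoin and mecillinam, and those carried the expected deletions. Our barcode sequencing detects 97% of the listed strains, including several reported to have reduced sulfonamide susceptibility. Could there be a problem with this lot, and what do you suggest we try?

A faulty lot is unlikely, given your barcode coverage and the expected hits with two other drugs. More probably, you are discarding the plates too early. Although 48 hours suits most drugs, sulfonamide-resistant deletions stay partly inhibited inside the zone and can need about a week to form colonies, long after the lawn looks finished.

Repeat the screen and score at seven days, protecting the plates from drying. The minimum wait is uncertain, so photograph them along the way. Incubate parent-only plates alongside to reveal background from spontaneous mutants or fading inhibition. Restreak candidates on drug for just as long, and prioritise genes found in at least two separate colonies.

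If nothing appears above background, the effects may be too small to separate from the lawn. We then suggest the following:

1. Test two of the reported strains beside the parent, spotting dilutions on your agar with twofold drug steps. This shows whether they have an advantage in your medium and at which dose.
2. Plate the pool on uniform drug concentrations of about 0.5, 1, 2 and 4 times the parent's MIC, using around 100,000 cells per plate and several plates per dose. Dense inocula blur sulfonamide selection. Allow a week for both tests.
3. If no distinct colonies emerge, grow the pool for about ten generations at a dose that slows growth by 30 to 50%, and compare barcodes with a no-drug control in triplicate. This is the most sensitive option.

Check your supplements too, since p-aminobenzoate, methionine, purines and thymidine can alter sulfonamide activity. If the reported strains show no advantage, match the published medium before screening again.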